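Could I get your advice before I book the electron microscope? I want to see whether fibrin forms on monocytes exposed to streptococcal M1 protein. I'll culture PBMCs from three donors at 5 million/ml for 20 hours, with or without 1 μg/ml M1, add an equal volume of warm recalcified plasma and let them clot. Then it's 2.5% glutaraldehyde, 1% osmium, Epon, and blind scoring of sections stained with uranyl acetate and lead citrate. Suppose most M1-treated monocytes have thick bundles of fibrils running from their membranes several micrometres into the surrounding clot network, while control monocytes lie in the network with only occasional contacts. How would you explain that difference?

Let's start with what the two tubes share. Both get the same plasma, calcium and processing, so fixation shrinkage and chance contacts with the mesh should largely cancel. Treated samples may clot sooner, changing the mesh, but that alone would hardly organise bundles around monocytes.

One thing that doesn't cancel is M1 itself, which binds fibrinogen and can aggregate it. Could we be seeing those complexes? After mixing, we have 0.5 μg/ml M1 against roughly 1.5 mg/ml fibrinogen, a mass ratio near 1 to 3,000. That could give local deposits or help anchoring, but is unlikely to build micrometre-long bundles on most monocytes. Adding M1 to control cells just before the plasma would check this.

We also add whatever accompanies the protein. Small amounts of endotoxin activate monocytes, so it matters if the preparation is recombinant and untested, although it would change only the identity of the stimulus.

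Our best explanation is that M1 treatment induces monocyte tissue factor. This binds factor VIIa and drives thrombin generation at the membrane, so fibrin grows outward from the cell, while control monocytes are passively trapped in a clot initiated elsewhere. We can book the microscope, ideally including a tissue-factor-blocking antibody, which should largely remove the bundles and confirm the mechanism.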